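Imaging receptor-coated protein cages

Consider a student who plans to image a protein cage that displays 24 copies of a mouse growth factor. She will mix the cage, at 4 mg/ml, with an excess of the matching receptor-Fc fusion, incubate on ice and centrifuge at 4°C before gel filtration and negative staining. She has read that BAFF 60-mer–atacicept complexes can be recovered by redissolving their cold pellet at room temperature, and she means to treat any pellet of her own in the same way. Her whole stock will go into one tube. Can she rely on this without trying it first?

No. Concentrated BAFF 60-mer with excess atacicept precipitates on ice and redissolves at room temperature, but whether other multivalent ligands and Fc fusions do so has not been established. The usual routine also carries a risk, since loading only the supernatant loses any complex that has pelleted.

The test takes little material. Chill a small aliquot of the mixture for one hour beside each protein alone, all at working concentration, and then warm them undiluted to room temperature. Leaving them undiluted separates the effect of warming from that of dilution.

If either protein precipitates alone, adjust its buffer or concentration first. If nothing precipitates, load the mixture as usual. If cloudiness persists after warming, try dilution, more receptor or a monovalent binder.

If the mixture clouds and then clears, the student can go ahead with her plan. She should save both fractions from the cold spin, redissolve the pellet in buffer at room temperature and run the column at that temperature. She should then collect the early peak and compare its micrographs with those of bare cages.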